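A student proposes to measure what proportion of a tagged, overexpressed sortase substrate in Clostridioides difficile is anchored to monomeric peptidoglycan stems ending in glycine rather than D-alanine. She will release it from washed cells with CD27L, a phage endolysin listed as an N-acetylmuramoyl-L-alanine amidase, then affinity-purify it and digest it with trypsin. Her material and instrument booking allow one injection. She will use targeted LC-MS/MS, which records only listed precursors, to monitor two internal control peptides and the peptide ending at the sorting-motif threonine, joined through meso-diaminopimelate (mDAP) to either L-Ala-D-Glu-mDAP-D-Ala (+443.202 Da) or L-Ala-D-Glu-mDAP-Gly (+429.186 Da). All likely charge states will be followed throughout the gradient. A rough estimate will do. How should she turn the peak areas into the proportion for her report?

The natural calculation is the glycine peak area divided by the sum of the glycine and D-alanine areas. The two species differ by one methylene group on the same peptide, so purification, digestion and ionization should treat them similarly enough for a rough estimate. Charge states and retention shifts are already covered. Cross-linked stems fall outside the question, and overexpression merely defines what the result describes.

That leaves whether the molecules reaching the instrument have the listed masses. The protein begins on a stem attached through L-alanine to the glycan. A clean amidase cut leaves precisely the listed additions. However, release only shows that the wall has come apart. It does not identify the bond broken on the stem carrying the protein. The amidase assignment is plausible, but no product from this preparation has been checked, and washed cells bring their own wall hydrolases into the digestion.

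Two alternatives therefore remain credible. Cleavage between L-alanine and D-glutamate would release the protein with a stem one residue shorter. Alternatively, cuts in the surrounding wall could free it with sugars still attached. Both products would retain the tag, purify normally and yield excellent internal control peptides, while their anchor peptides went unrecorded. Neither outcome is established, but with one targeted injection, empty traces could never be reinterpreted.

The precursor list should therefore be widened before injection. It should include the pair lacking L-alanine, at +372.165 and +358.149 Da, and the pair retaining a disaccharide. C. difficile glucosamine is known to be largely deacetylated, which puts the likeliest unreduced disaccharide forms near +879.371 and +865.355 Da. This costs some cycle time and no material.

She should then sum precursor areas, or equivalent fragment areas, across charge states for the pairs confirmed by fragmentation, and calculate Gly/(Gly + D-Ala) within each pair. The dominant pair supplies the reported figure, described as the approximate glycine share of recovered protein on these two monomeric stem types. The control peptides stay out of the denominator, and absence of both forms means that no proportion was measured.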